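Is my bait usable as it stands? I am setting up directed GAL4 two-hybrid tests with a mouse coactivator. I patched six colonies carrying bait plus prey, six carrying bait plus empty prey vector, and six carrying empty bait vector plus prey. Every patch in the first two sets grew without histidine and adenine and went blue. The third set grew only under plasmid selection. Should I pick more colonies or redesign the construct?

Redesign it, because your bait activates the reporters by itself. Scoring 50–100 separate colonies matters when a handful look negative or sporadic, since some real interactions show up in only a small minority of co-transformants. Your bait responds in all six colonies without any partner, so there is no rare response to search for, and further picking would only confirm the background. Trim the likely activating region, or move the coactivator into the prey vector and use its partner as bait. Then repeat both empty-vector controls before interpreting the pair.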